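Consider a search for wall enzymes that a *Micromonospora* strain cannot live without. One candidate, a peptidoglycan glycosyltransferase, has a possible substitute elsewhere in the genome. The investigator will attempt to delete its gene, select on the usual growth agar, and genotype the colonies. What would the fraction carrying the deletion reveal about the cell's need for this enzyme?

A deletion is counted only if it is made, survives recovery, and then grows. We can therefore write:

Expected deletion colonies = deletions made × probability of establishment × probability of subsequent growth.

Essentiality concerns the last factor, but a zero could come from any of the three.

Establishment and growth really can differ. With walled *Kitasatospora viridifaciens*, routine maltose-yeast extract agar yields no *murG* deletions, yet mutants obtained on high-sucrose L-phase medium (LPMA) grow and sporulate normally when moved to that agar.

It follows that we should examine the factors separately. Splitting one transformation gives both media comparable starting material. A parallel deletion of a dispensable gene checks the procedure. Selecting on usual agar and complete LPMA varies the recovery conditions, with no assurance that LPMA will suit this organism. On each, calculate PCR-confirmed deletions divided by colonies screened. Finally, transferring mutants with no detectable intact copy to usual agar tests growth alone.

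For this *Micromonospora* gene, select on both media, and call it dispensable if verified mutants from either pass that final test.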